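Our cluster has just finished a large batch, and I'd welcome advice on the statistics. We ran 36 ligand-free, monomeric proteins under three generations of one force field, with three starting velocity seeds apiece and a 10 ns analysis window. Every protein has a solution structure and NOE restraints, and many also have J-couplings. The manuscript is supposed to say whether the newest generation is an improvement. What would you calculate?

Merge the three seeds into one ensemble per protein and generation before you score anything. Measured NOEs average over conformations, and judging seeds individually punishes them for sampling different ones.

Across the merged frames, compute each effective distance as ⟨r^−3⟩^(−1/3), repeating with sixth powers for proteins that tumble quickly. Your score is the total excess above the bounds divided by the number of restraints, including satisfied ones.

Trace the biggest excesses to their residues, because a single assignment mistake can outweigh the gap between related force fields, which may be just hundredths of an ångström. Carry warranted fixes through all three generations and publish corrected and uncorrected values.

Also evaluate couplings, hydrogen bonding, compactness and secondary structure, keeping structural measures per seed. Seed scatter misses protein-to-protein differences, so model each metric with generation fixed and protein random, adding nested seeds for unmerged measures. Power-transform if residuals are non-Gaussian. Compare maximum-likelihood fits with and without generation, then test pairs with false discovery rate control.

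Finally, withhold each protein and seed in turn. If metrics conflict, report that no generation wins outright.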